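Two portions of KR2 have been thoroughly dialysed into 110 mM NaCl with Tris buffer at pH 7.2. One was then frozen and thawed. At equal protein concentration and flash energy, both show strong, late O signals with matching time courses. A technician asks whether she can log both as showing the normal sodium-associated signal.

Log both signals as sodium-associated, as usual.

1. When would that assignment be doubtful? It would be doubtful with little sodium and abundant potassium. KR2 weakly pumps potassium, so a small O signal would need a potassium-free comparison at equal sodium.
2. Does that apply here? No. Both portions contain ample sodium and no potassium, so no replacement control is needed.
3. What should she record? She should record amplitudes and decay times as spectral properties, without converting them to transport. Ion responses vary between labs, so she should check them against her own reference trace.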